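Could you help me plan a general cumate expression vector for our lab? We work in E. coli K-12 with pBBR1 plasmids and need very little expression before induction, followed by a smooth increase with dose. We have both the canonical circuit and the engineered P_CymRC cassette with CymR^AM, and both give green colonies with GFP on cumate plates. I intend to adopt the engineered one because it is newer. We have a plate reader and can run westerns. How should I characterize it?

The detail that matters is the AM on your repressor. That variant carries S110G and A171V, which make it respond to less cumate but also raise basal expression and narrow the graded range on pBBR1. Although they lie outside the DNA-binding domain, they weaken repression. CymR^AM may suit work where low-dose sensitivity comes first, but your priorities call for a small rebuild.

1. Restore serine 110 and alanine 171. This is the most important step. Change both, because each substitution increases leak. Leave P_CymRC and the remaining cassette intact, including the repressor's codon optimization. The product is called CymR^GV, although it encodes the wild-type residues.

2. Test it beside both parents on an identical backbone in your strain. Expect it to be tightest, but the evidence is limited, and copy number or repressor abundance could alter the order. If that happens, make reciprocal residue swaps to distinguish the protein from codon usage and promoter. Do not credit an advantage over the canonical circuit solely to P_CymRC, since other cassette features differ too.

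3. Dose from a few micromolar to about 200 µM cumate, with a solvent-only control, and continue upward if needed to reach a plateau. Compute (fluorescence − blank fluorescence)/(OD600 − blank OD600). Report basal output, maximum output and the width of the graded range separately.

4. Examine uninduced cells by western blot. Then put an enzyme under the circuit in a strain lacking that enzyme, and compare uninduced product with an enzyme-free control. Product can accumulate even when no band is visible. If that would spoil your application, try single-copy integration and repeat the assay.

5. Before physiological work, grow cells with an empty circuit and with a circuit-free backbone, each with and without cumate. The repressor alone can shift the proteome in Burkholderia, so check whether uninduced cells are a neutral control in your host.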